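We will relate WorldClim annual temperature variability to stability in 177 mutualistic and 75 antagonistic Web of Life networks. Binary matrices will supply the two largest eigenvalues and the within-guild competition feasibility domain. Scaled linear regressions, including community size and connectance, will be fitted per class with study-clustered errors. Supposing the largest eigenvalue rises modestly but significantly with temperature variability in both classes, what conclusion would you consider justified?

It helps to begin with what the largest eigenvalue measures. For a binary interaction matrix, it grows with the number of links and with their concentration among well-connected species. At a given size and connectance, a higher value indicates more uneven degrees and generally a more nested arrangement. Fitting the classes separately keeps their different geography from creating the slope, and clustering by study deals with the repeated networks from single surveys.

One risk is incomplete adjustment. The eigenvalue depends on size and connectance multiplicatively, and on the balance between the guilds, so linear terms can leave some of that dependence behind. To create your result, the remainder would have to track temperature variability in the same direction in both classes. That is possible for a modest slope, but less likely across two such different collections. Refitting on log scales with both guild sizes is an easy check.

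The other risk lies in translating the eigenvalue into stability. In simple mutualistic models with fixed interaction strengths, a larger value brings the community closer to local instability. That relationship does not carry over directly to antagonistic systems, where the signs differ, and binary matrices contain no information on strengths or self-regulation. Feasibility is a separate property and need not move in the same direction. This limits the wording without undermining the association.

I would conclude that, within both classes in this collection, networks from more seasonal climates have modestly higher leading eigenvalues after adjustment for size and connectance, consistent with somewhat more nested or hub-centred structure. You can report that as an observational association, with the slopes and intervals. It does not show that temperature variability causes the structure, or that those communities are more or less stable in nature. Any stability interpretation should name the assumed model and draw on the feasibility results as well.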